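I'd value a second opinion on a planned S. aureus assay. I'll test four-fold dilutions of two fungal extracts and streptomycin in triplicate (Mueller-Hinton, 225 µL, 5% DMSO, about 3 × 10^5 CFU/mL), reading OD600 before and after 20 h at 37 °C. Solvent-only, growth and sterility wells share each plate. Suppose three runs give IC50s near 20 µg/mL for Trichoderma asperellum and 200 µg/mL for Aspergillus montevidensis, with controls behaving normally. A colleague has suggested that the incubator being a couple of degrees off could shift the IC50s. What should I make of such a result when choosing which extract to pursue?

I'll follow the extract from stock to reading. Some could precipitate on leaving DMSO or stick to the plastic, lowering the dissolved dose. To erase this gap, the Aspergillus extract would have to lose about ten times more of its activity than the other, and nothing here suggests that. Pigment or haze also contributes to OD600, but subtracting the starting reading removes the stable part. A quick look for new precipitate would cover the rest.

Next the dissolved material meets the bacteria. Could a couple of degrees matter? S. aureus grows well from 35 to 39 °C, both extracts share the incubator, and each is normalized to growth controls under the same conditions. I could imagine a modest shift, perhaps twofold at most, but hardly a selective tenfold one, especially with streptomycin behaving normally.

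Finally, growth becomes a fitted IC50. Four-fold steps make that estimate coarse, but tenfold spans more than one and a half steps and holds across three runs.

I'd take Trichoderma asperellum as roughly ten times more potent per mass of crude extract in this assay and pursue it first. Fractionation will then show whether that comes from a more potent compound or a more abundant one.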